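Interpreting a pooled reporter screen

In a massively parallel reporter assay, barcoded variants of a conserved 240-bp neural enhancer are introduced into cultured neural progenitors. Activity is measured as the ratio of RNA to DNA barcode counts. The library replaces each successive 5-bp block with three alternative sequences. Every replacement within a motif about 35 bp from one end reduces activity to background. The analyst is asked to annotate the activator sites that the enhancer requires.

Every variant in this library leaves the altered site's neighborhood in place. None shows what the enhancer does without that region, and an enhancer silenced by substitutions can sometimes tolerate its removal. A damaged local complex may disable the remainder, or deletion may remove an activator together with an opposing repressor. More barcodes improve precision, and different replacements guard against newly created sites, but neither separates these explanations.

Before annotating the site as required, build a follow-up pool.

1. Include the wild type, a promoter-only control and two motif-destroying substitutions that preserve spacing.
2. Most importantly, add nested truncations removing the site and its neighbors, here perhaps 65 and 90 terminal bases. A motif-only deletion could cause another local disruption, while a deep cut could remove unrelated inputs.
3. Add inversions of roughly 50–80 bp around the site, each with and without a substitution. Vary the breakpoints to control for junction effects.
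4. Mutate neighboring sites, each alone and with the original substitution.
5. Compare RNA-to-DNA ratios with the wild type in the same pool, across independent replicates.

Read the truncations first. If they also lose activity, activating input is supported, although adjacent sites were removed too. If they stay active, the remainder can work without that input. Restored activity in an inverted mutant then supports local disruption, provided the matching unmutated inversion works. Before rejecting an activator, particularly when inversion fails to rescue, examine the neighbor mutants. Increased activity alone, or restored activity in a double mutant, suggests a repressor.

The disruption mechanism is inferred from limited evidence, and its frequency in pooled assays is unknown. These constructs check whether it is plausible for this enhancer. Restrict the annotation to reporter activity, since a region dispensable beside a promoter may still be needed at long range. Testing that requires editing the native locus.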